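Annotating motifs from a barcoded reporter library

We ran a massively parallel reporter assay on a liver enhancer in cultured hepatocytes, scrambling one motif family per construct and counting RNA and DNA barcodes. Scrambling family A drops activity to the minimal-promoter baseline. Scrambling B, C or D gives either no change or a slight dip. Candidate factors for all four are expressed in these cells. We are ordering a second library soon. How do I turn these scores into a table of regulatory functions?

Enter "unresolved" for now, and put paired scrambles in the next library. A may activate, or it may stop another factor from repressing. In the second case, that repressor's motifs can score as neutral or mildly activating, because every construct that tested them still had A intact.

1. Order A+B, A+C and A+D scrambles alongside the intact enhancer and all the singles. Include them even though A alone is already at baseline. If space is short, favor factors known to repress elsewhere.

2. Use several barcodes per sequence and independent transfections. Calculate RNA/DNA and normalize to shared reference constructs within each replicate. Keep different cell conditions separate.

3. For each partner, shown here as B, calculate d1 = B scramble − intact, and d2 = double scramble − A scramble. This is the deciding comparison. A flat or slightly negative d1 with a clearly positive d2 indicates that B represses and A counters it, possibly while activating too. If both are positive, B is an ordinary repressor opposing A. If nothing is rescued, A is a plausible activator, though you may have missed its partner.

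4. Test directness by overexpressing the B candidate with all four constructs. Compare their activities with empty-vector controls across independent cultures, for example with a rank test. Repression should emerge in the A scramble and vanish in the double. A response that persists without B motifs is probably indirect.

5. Check each scramble against overlapping predicted sites and footprints, since destroying a different repressor's site could also raise activity. Give little weight to slight dips, which can depend on the fragment cloned.

An A knockdown is no shortcut, because activity falls under either explanation. Evidence on how often counter-repression occurs is thin, so let your own doubles decide. Assign the functions to sequences until the proteins are independently identified.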